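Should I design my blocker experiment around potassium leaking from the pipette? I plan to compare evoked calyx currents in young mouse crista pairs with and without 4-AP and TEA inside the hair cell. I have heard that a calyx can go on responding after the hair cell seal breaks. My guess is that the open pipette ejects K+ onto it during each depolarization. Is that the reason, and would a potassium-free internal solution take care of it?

The effect is real, and you should plan for it. In young mouse crista near room temperature, with K+-based pipettes, at least some calyces give graded, time-locked inward currents after the hair cell seal is lost. They have fast and slow parts and resemble intact responses. In your experiment, they could pass for transmission that resists the blockers.

Your explanation is possible but has not been demonstrated. The likely source is the tens of nanoamperes flowing from the open pipette, and a voltage shift outside the calyx explains things at least as well as K+ ejection. Any cation would support that shift, so you cannot count on removing potassium.

Use this practical screen with every solution.

1. Before and after each protocol, switch off leak subtraction and whole-cell cancellation on the hair cell channel.
2. Apply ±10 mV steps around −100 mV to assess the seal and membrane capacity transients.
3. Step from −130 to 0 mV in 10 mV increments and inspect the raw current–voltage relation, since voltage-gated currents need larger steps.
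4. In control cells, require a seal above 100 MΩ, transients and nonlinear voltage-gated currents.
5. In cells containing 4-AP, with or without TEA, require just the seal and transients. The block removes most voltage-gated current even in a well-sealed cell.
6. Exclude sweeps that miss these requirements. Total failure looks like roughly 10 MΩ, around −10 nA at −100 mV, no transients and a straight line through the origin.

With both electrodes held at −100 mV, also watch for symmetric jumps in calyx current as the step starts and ends. Intact responses build gradually and fall abruptly at offset.

Keep your planned solutions, and compare controls that pass step 4 with blocked cells that pass step 5.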